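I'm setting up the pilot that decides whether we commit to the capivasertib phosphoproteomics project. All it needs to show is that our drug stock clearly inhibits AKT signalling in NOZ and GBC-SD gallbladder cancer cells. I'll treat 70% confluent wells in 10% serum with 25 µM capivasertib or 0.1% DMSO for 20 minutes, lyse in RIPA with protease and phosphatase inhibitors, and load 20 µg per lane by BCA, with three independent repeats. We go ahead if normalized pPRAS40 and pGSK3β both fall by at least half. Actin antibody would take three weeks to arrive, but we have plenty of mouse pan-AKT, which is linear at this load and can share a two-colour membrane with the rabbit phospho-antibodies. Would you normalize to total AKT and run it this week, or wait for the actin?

Total AKT would be a poor denominator if the drug changed its abundance enough to move a ratio across the threshold. With an inactive stock, the AKT signal would have to double to produce a false 50% fall. Conversely, hiding a true fall of, say, 80% would require losing more than 60% of the AKT signal. AKT typically turns over in many hours, so neither change is credible in 20 minutes, and equal loading by BCA would make either conspicuous.

That argument covers abundance but leaves out detection. Capivasertib is ATP competitive and characteristically increases AKT phosphorylation at Thr308 and Ser473 while blocking its activity. This makes phospho-AKT a misleading readout, but a pan-AKT antibody recognizes both forms, and any slight mobility shift stays within the quantified band. Movement to the plasma membrane should not matter either, because RIPA extracts that pool. Linearity is already established at this load, and AKT at about 60 kDa is separated from GSK3β at 46 kDa and PRAS40 at 40 kDa by both size and detection channel.

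Normalizing to AKT does not distinguish dephosphorylation from loss of the substrate proteins, but neither does normalizing to actin, and losing half of both proteins in 20 minutes is implausible. Their phosphates, by contrast, typically turn over within minutes. The 25 µM dose is well above the roughly micromolar or lower concentrations that usually inhibit these sites in cells, leaving ample margin for serum binding. Other kinases could sustain some GSK3β phosphorylation, and off-target inhibition at this dose could matter for the later phosphoproteomics, but actin would resolve neither issue, and the pilot asks only whether the stock inhibits the pathway.

Waiting three weeks would therefore add nothing likely to change the decision. With high confidence, the right course is to normalize to total AKT and run the pilot this week as designed.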